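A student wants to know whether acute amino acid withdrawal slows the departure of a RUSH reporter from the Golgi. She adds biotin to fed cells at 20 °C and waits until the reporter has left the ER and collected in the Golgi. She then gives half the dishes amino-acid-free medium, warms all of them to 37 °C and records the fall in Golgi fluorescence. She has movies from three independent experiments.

1. What would most people try first?

They would fit the fluorescence decay and compare half-times between media.

2. When can RUSH timing mislead?

Treatment given before release may slow biotin uptake or unhooking, delaying every RUSH cargo alike. Claiming a general ER export defect then requires another release mechanism and an endogenous cargo needing no trigger.

3. Does that affect her analysis?

No. Her reporter had already left its hook before the media differed. She should fit the curves as usual and report this cargo's starved-to-fed half-time ratio with a confidence interval.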